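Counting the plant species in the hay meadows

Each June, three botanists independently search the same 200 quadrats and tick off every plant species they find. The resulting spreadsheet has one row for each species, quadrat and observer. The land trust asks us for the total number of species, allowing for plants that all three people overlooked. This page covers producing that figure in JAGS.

1. Establish how much was overlooked, because this determines which trouble to expect. Pilot a multispecies occupancy model augmented with all-zero species, whose inclusion indicators sum to richness N. Average [1 − ψ(1 − (1 − p)^3)]^200 over the fitted distributions of occupancy ψ and detection p.

2. If the result is almost zero, be ready for R-hat for N above 1.5, even infinity. Under the priors below, near-complete searches can leave the indicators barely moving, so simply extending the run may fail.

3. Check hyperparameters separately, vary the starting indicators and plot N by chain. Report any lasting stickiness, which can masquerade as certainty.

4. If over about 15–20% were overlooked, distrust the count. Thin data usually mix better but yield broad, often excessive estimates.

5. Use Beta(0.001, 1) for inclusion and normals with SD 2.25 for logit-scale community means, to restrain extreme totals. Cap N at the known regional flora.

6. Refit with other priors and covariates, and examine the lower tail of detectability, since errors there bias N. No check excludes virtually invisible plants.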